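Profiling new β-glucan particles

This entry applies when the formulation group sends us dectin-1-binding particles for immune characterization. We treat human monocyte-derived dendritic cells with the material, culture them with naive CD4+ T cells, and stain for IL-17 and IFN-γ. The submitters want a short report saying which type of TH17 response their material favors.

1. Prime donor-matched dendritic cells for both 3 h and 48 h before five-day co-culture. TGF-β activation is slow, so same-day addition alone can reverse the apparent phenotype.
2. Compare the percentage of IL-17+ cells expressing IFN-γ, because total IL-17+ frequency may not move.
3. Give additional short-primed wells 20 ng/ml active TGF-β1. A sharp drop suggests that the T cells arrived before TGF-β was activated.
4. Time TGF-β activation with reporter cells, since new materials may differ.
5. Quote priming times in the report, because the verdict depends on them.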